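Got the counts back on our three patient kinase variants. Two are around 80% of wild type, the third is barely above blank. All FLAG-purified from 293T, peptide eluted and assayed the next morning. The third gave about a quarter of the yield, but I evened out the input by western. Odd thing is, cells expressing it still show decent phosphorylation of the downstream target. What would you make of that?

My best bet is that the third variant is an unstable kinase that works in cells but dies during purification or the overnight wait. The low yield fits, chaperones such as Hsp90 can support it in cells, and a western equalises total protein regardless of folding. I wouldn't call it kinase-dead yet.

I'd check these in order:

1. Make sure the cellular signal belongs to the variant. Compare it with empty vector and a kinase-dead construct, since endogenous kinases could account for it. If background is high, use knockout cells. Keep expression low, as overexpression can hide a large defect.

2. Assay variant and wild type on the beads straight after washing, just after elution, and the next morning. Activity that fades faster than wild type points to instability. If so, assay fresh, keeping the protein cold in 10% glycerol and 1 mM DTT after elution. If only the beads are active, the variant may not survive elution however fast you work. In that case, compare all three variants and wild type on freshly washed beads at matched kinase amounts, with a kinase-dead control.

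3. If it works in cells but is inactive even on fresh beads, it may have lost a partner or its activating phosphorylation. Use gentler washes and phosphatase inhibitors, and blot for activation loop phosphorylation.

4. Try 1 mM ATP if your assay uses much less, since cellular levels can mask weak ATP binding.

Should the fresh protein be active, preincubate all three variants and wild type at 37°C for 0 to 30 minutes before assaying. Faster inactivation would suggest a disease mechanism worth pursuing.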